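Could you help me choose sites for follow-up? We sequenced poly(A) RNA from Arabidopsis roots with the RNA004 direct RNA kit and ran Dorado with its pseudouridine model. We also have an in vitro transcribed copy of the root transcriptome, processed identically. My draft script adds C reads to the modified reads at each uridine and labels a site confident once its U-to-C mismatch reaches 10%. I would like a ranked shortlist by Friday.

Remove both mismatch rules. RNA004 often reads real pseudouridine as U, so your filter can discard fully modified sites, while C reads may be variants or mismapping.

Exclude variants and require 20 reference-matching reads classified as modified or canonical. Take Dorado's modified fraction among these, and subtract the false-positive rate for the same centred 9-mer in your unmodified library. Rank sites reaching 20%, reserving high confidence for those with independent support, such as root chemical mapping.

Results differ between labs, so check your favourites with matched modified and unmodified oligonucleotides.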